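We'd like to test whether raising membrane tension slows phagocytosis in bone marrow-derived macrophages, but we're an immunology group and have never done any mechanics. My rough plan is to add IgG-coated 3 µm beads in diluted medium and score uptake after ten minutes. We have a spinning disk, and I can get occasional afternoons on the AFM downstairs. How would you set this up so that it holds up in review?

Your plan is a good pilot, but dilution may not raise tension, and it also changes ion concentrations, cell volume and signalling. For review, I'd add an ion-matched control, a tension measurement and a second, independent perturbation.

- Dilute the medium 1:1 with water, then add back mannitol to make roughly 300, 225 and 150 mOsm solutions, checked by osmometer. Salts and serum are then identical throughout. Include normal medium too.
- Synchronise uptake by spinning about ten beads per cell onto chilled cells at 300 g for one minute. Wash, add test medium at 37 °C, and fix at 5, 10 and 20 minutes to distinguish slowing from a block.
- Stain external beads with fluorescent anti-IgG without permeabilising. Report the fraction internalised and total beads per cell, which separates engulfment from binding.
- Include unopsonised beads, 2 µM cytochalasin D and a viability stain. Show that uptake recovers in isotonic medium.
- Score at least 100 cells per condition blind, from each of three to five mice, treating the mouse as the replicate.

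Use the AFM to pull membrane tethers before the main experiment. Leukocytes have surface folds that can let them swell with little change in tension, though this varies between cell types and labs, so check your macrophages. Cells also regulate their volume, and any rise may fade within your ten minutes. Ask the operator for a soft cantilever, around 0.01 N/m, coated with concanavalin A. Touch the cell briefly, retract about 10 µm, hold still and measure the force step when the tether breaks. Aim for 15 to 20 cells per condition across several preparations, at assay temperature, measuring each before and after the exchange and noting the time since dilution. Report this as apparent tension, since it includes attachment to the cortex. If force stays flat, try stronger dilutions while checking viability, and only attribute slower uptake to tension where you measure a rise.

On the spinning disk, image a membrane dye every 5 to 10 seconds. Cups that form but stall would support your hypothesis.

For the second perturbation, constitutively active ezrin raises apparent tension without swelling, provided you can transduce the cells. Stretching them on silicone is better if you need an acute change. If AFM time runs short, Flipper-TR offers supporting evidence, though it needs lifetime imaging and also senses lipid composition.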